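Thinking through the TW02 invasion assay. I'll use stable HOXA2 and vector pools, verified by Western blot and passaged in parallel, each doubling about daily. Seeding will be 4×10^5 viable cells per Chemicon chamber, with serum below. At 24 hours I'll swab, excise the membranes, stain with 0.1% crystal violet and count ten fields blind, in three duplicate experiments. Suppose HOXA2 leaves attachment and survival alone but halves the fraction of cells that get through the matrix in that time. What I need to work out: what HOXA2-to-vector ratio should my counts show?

The count on the underside of each membrane reflects the number of viable cells seeded, the fraction that crosses, any multiplication along the way and the share of the membrane sampled. The ratio isolates invasion only if the other factors are the same for both pools.

Proliferation is the first candidate for a factor that fails to cancel. Cells that double daily can divide during the assay, especially after reaching the serum, so the stained cells will outnumber those that actually crossed. However, both pools double at about the same rate, and attachment and survival are unaffected. Even doubling times of 24 and 28 hours would shift the ratio by only about 10% over one day. For growth alone to mimic a halving, the vector cells would need a whole extra division, which the parallel passaging makes implausible. Earlier arrival could give vector cells slightly longer in serum, but crossing takes up much of the 24 hours and leaves little time for that advantage to build.

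Crowding is the other candidate, because it would cause greater undercounting in the more invasive pool and push the ratio towards one. Assuming a 24-well insert of roughly 0.3 cm², 4×10^5 cells is a heavy load, but it is the same in both chambers, and the halving is stated for the cells that get through. The underside could hold roughly 10^5 cells as a monolayer, so something like a quarter of the input would have to cross to fill it. A few percent is more plausible through matrix in one day, and confluent fields would be obvious during counting.

The counts should therefore show a HOXA2-to-vector ratio of about 0.5. If vector membranes average 100 cells per field, HOXA2 membranes should average about 50, with no growth correction needed.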